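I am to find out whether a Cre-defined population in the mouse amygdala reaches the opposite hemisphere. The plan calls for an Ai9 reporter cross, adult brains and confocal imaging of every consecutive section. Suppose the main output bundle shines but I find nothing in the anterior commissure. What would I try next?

I needn't fear skipping the crossing point, since every section gets imaged. But I would be trusting a label on a small pathway because it suffices for a large one, and conditions that suit a strong responder can leave a weak one silent. The brief biotin pulse that lets UltraID tag neighboring proteins in cell lines can yield nothing in primary T cells, which label with more biotin and time.

My reporter might be that brief pulse, and I could discard a real connection. Ai14 can miss layer 6b's callosal axons, probably through faint labeling, though for the amygdala I can only suspect it.

Since the shining bundle wouldn't validate the blank, more reporter brains won't help. I'll inject a strong Cre-dependent membrane GFP virus on one side, vary the volume, and wait three to four weeks. After checking that green somata stay within my population, I'll search the opposite amygdala as well as the commissure.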